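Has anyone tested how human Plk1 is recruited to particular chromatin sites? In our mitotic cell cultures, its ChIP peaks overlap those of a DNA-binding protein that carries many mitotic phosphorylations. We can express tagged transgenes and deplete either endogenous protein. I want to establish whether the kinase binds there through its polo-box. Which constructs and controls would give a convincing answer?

A polo-box can lose phosphopeptide binding in a tube and still deliver plenty of kinase to chromatin. Yeast Cdc5 behaves this way at cohesin: changing the histidine and lysine that grip the phosphate removes only about a third to a half of the signal, whereas disrupting the peptide-binding cleft removes almost all of it. Relying on the customary Plk1 pincer mutant, H538A/K540M, could therefore lead you to underestimate docking.

That behavior is established for just one kinase and partner. The pincer mutant may be enough at your sites, so let a direct comparison decide.

1. Above all, include a cleft mutant beside wild type and H538A/K540M. Alter the conserved tryptophan, W414, and use an alignment to model the allele on Cdc5 W517F/V518A/L530A.
2. Express the tagged, depletion-resistant constructs at native levels, and verify equal abundance by western blot.
3. Leave endogenous Plk1 in place while growing the lines, since the mutants may not sustain division. Deplete it before synchronized cells enter mitosis, and harvest every line in the same arrest.
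4. Measure ChIP/input at several robust peaks, including in untagged cells. The proportion remaining at each is (mutant − untagged)/(wild type − untagged).
5. Make grouped alanine substitutions at the DNA-binding protein's candidate priming serines and threonines. Look beyond Cdk motifs, because the relevant sites may lie elsewhere. Check that each variant still occupies its sites, and then measure wild-type Plk1 there. This step matters because hydrophobic substitutions in the cleft might disturb folding.

If both kinase mutants fall to background, the pincer allele was sufficient. If only the cleft mutant does, and a partner mutant agrees, docking explains the recruitment and the pincer allele is a partial loss of function. Enrichment that withstands the cleft mutation gives you grounds to investigate another pathway.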